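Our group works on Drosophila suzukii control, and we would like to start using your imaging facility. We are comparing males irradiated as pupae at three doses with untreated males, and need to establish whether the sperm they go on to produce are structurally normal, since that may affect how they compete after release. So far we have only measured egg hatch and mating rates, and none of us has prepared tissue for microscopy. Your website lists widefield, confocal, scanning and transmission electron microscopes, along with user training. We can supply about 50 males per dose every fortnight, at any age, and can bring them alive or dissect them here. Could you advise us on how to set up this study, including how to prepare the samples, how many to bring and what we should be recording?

I'd start with widefield fluorescence, then use transmission electron microscopy (TEM) on a subset to see axoneme and mitochondrial defects. Confocal can clarify abnormal bundles, but scanning adds little.

Book training and bring 30 live males per group, including controls, unmated and about five days old. Allow 20 for fluorescence, five for TEM and five for practice, across three independent batches.

Examine one testis and seminal vesicle live. Fix the other side in 4% formaldehyde for 20 minutes and stain with DAPI and phalloidin. For TEM, dissect into buffered 2.5% glutaraldehyde, arranging processing beforehand.

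Score nuclear shape, actin cone alignment, vesicle filling and motility blind, treating males as replicates. Aligned cones can hide failed sperm separation in D. melanogaster, and possibly in suzukii, so use TEM at every dose. In mature bundles, score separately whether each sperm has its own membrane and has shed its excess cytoplasm. Include a later, previously mated group, since the first sperm may have largely formed before irradiation. Normal-looking sperm can still compete poorly, so add a double-mating test.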